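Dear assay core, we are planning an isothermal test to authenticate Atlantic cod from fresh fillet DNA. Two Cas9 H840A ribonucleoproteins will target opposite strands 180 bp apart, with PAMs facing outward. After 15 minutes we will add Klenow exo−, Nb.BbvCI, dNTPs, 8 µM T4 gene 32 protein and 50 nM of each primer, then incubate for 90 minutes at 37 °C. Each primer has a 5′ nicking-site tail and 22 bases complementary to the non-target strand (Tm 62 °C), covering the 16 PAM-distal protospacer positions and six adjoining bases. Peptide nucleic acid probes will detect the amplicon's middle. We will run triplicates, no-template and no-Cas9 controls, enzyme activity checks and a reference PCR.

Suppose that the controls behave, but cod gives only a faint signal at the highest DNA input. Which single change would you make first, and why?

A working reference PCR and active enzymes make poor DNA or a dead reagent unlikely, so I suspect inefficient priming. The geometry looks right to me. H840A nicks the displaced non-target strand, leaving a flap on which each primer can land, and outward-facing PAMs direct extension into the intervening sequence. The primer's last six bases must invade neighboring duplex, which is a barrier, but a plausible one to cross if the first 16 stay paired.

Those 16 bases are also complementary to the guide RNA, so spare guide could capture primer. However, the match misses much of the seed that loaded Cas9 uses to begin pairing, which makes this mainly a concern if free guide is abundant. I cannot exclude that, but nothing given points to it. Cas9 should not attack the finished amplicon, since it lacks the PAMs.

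What about the Cas9 already on the genomic DNA, though? It normally stays tightly bound after cutting, and this reaction has no heating step to release it. Each polymerase is therefore heading toward an occupied site. If Klenow cannot dislodge that complex, the first strands will end near its inner border and lack the sequence of the opposite flap.

Exponential growth requires the other primer to bind those strands, yet it would find a partner for only its last six bases. That is far too little at 37 °C, particularly with gene 32 protein weakening short duplexes. Each site could still release strands containing the probed middle at a steady rate, which would explain a faint signal only at the highest input. Adjusting concentrations would not supply the missing sequence.

My first change would be to extend the 3′ overhang of each primer from six bases to roughly 20 or 25, designing that segment as a complete primer and calculating its Tm separately. Keep the no-template control, since longer primers have more opportunity to form dimers.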